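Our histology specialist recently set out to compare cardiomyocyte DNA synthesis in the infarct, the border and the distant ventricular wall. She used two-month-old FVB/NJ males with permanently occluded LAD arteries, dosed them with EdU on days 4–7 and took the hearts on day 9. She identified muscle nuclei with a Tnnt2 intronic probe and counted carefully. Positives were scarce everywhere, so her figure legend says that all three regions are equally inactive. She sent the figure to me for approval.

Calling the regions equally inactive would turn a quiet first week into a verdict on the whole response. The zones separate clearly around days 12–15, when labeling reaches roughly 2% of surviving cardiomyocyte nuclei in the infarct and 0.5% in the border, while remote muscle stays near zero. Doses given on days 4–7 are long gone by then and capture at most about a tenth as much. Careful counting cannot recover synthesis that happened after harvest.

I advised her to restrict the present legend to days 4–7 and add a cohort given daily intraperitoneal injections of 200 µg EdU on days 12–15, with collection on day 17. She should keep her probe and, for each mouse and zone, divide double-positive nuclei by all probe-positive nuclei and multiply by 100. About 1,300 infarct and 5,500 border nuclei will bring counting error near 20%.

The peak is only loosely established. If muscle remains negative while interstitial cells label, she should try staggered four-day windows through three weeks before declaring any injured region unresponsive.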